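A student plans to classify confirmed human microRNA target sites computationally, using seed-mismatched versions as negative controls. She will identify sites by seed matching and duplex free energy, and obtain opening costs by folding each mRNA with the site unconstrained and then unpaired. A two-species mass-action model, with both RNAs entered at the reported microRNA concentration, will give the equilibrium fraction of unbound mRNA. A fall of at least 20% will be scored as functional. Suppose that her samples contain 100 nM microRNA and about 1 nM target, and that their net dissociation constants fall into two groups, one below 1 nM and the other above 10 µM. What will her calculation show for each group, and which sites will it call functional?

The model enters the target at 100 nM when it is really about 1 nM. Binding will therefore deplete free microRNA in the calculation, although it barely does so in the samples. This underestimates binding, so the question is whether it could move any site across the 20% threshold.

For a dissociation constant of 1 nM, let u be the unbound mRNA concentration in nM. With equal totals, u²/(100 − u) = 1, giving u ≈ 9.5. About 90% is bound, and tighter sites give more. At the real concentrations, the bound fraction is approximately 100/(100 + 1), or 99%. Both values pass easily.

For a dissociation constant of 10 µM, only about 1% is bound under either treatment, because so little complex forms that depletion is negligible. Weaker sites give less.

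The threshold itself corresponds to a dissociation constant of 80 × 80/20 = 320 nM in her model, compared with about 400 nM at the real concentrations. Only sites within that narrow interval would be classified differently, and both groups lie far outside it. The equal-concentration assumption changes none of her calls.

Her calculation will show unbound mRNA falling by about 90% or more for the group below 1 nM, and by about 1% or less for the group above 10 µM. She will call every site in the tight-binding group functional and none in the weak-binding group.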